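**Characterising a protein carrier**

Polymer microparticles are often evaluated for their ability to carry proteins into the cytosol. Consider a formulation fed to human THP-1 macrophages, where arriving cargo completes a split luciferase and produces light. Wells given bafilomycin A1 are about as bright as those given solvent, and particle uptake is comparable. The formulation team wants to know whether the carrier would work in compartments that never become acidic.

The customary reading equates undiminished light with pH-independent delivery, but this treats an inhibited pump as a neutral compartment. Even 0.5 µM bafilomycin may allow enough acidification to trigger release. By itself, the result argues only against a need for strong acidity.

A wider claim rests on two additions. The first is direct measurement. Label matching particles with pHrodo and follow internalised ones in live cells for the entire delivery period. Express the remaining response as (inhibited − initial)/(solvent − initial), and calibrate with ionophores in defined buffers if pH values are wanted.

The second is neutralisation by another mechanism. Beside the original conditions, maintain ammonium chloride at the smallest concentration that holds the probe steady. Check its effect on preassembled luciferase, and vary cargo loading to establish sensitivity.

Delivery that withstands both verified neutralisations has no detectable need for acid. Delivery lost only with the base may need slight acidity, or may suffer from swelling and rerouted traffic. The two agents do not disagree in every laboratory, so test each pairing of carrier and cell.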